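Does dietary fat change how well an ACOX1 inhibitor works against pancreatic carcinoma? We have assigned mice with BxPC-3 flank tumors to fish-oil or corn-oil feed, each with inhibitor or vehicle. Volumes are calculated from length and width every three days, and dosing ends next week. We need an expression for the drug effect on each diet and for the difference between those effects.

A caliper reading arises from everything beneath the skin: cancer cells, stroma, necrosis and fluid. If living cancer occupies a share p of volume V, its amount is pV. Hence:

True drug-to-vehicle ratio = volume ratio × (p under drug ÷ p under vehicle).

Using calipers alone assumes that the last factor equals one. On fish oil, ACOX1 inhibition can lower p while V holds steady, seemingly through replacement by fluid, necrosis and possibly stroma. That can conceal both the response and its dependence on diet.

We therefore need composition. Bisect and drain each tumor to obtain weight W. Blindly scan at least three evenly spaced, complete sections. Let f be the area of pan-keratin-positive cancer cells with intact nuclei outside necrosis, divided by all tissue area, omitting skin, tears and cavities. Each mouse contributes B = fW.

Within each diet, calculate Δ = mean log B under drug − mean log B under vehicle. Test the interaction, Δ(fish) − Δ(corn).

The bias has little evidence behind it so far, so check discrepancies against measured fluid, necrosis and stroma.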